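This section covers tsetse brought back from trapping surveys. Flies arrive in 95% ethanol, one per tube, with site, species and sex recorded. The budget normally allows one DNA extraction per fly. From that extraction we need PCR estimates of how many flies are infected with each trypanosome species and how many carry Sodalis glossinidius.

1. Extract only the head and proboscis, removed with a fresh blade. Swallowed trypanosome DNA reportedly leaves heads within 24 hours but persists in abdomens for up to eight days, so whole flies overstate infection.
2. Test this extract for Sodalis, T. vivax, T. congolense and T. brucei. All are detectable there, T. brucei far more often than dissection suggests.
3. Store the body. The clearance times are preliminary, and testing some paired abdomens shows how much tissue choice matters.
4. Report positives as a proxy for infection, because heads miss midgut-only infections and can retain yesterday's meal.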